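Anyone assembling a deeply sequenced bacterial genome would expect all its genes to appear. At extreme GC content, however, assemblers that start from short reads can omit whole gene clusters, possibly through library bias or collapsed repeats. Assembling long reads independently can bring them back.

Likewise, a draft built from short unpaired reads can be almost full length yet lack half its transfer RNA genes, which sit in repeats too long for a read to span. Both methods lose particular sequences consistently, however much data they receive.

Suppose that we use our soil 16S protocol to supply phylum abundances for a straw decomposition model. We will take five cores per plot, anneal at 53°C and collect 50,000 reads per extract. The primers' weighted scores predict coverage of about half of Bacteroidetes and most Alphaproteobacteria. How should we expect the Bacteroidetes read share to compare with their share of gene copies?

Here again, a selective step stands between sample and count, and extra depth only resamples its output. PCR takes the place of assembly, and phyla that of gene classes. Unlike a gene inventory, though, a percentage can readily err upward: any group amplifying better than the community average gains. Mismatched Bacteroidetes might do so, perhaps because competitors fare worse, and adjusting them upward would then worsen the model.

Expect possible bias in either direction, since a phylum predicted to be poorly covered can be overrepresented. Before supplying figures:

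1. Compare weighted scores with plain mismatch counts, which may follow sequencing more closely, though evidence is thin.
2. Run qPCR on the same extracts for total bacteria, Bacteroidetes and the dominant groups, using plasmid standards.
3. Divide each read share by its qPCR share, flagging both excesses and deficits beyond replicate variation.
4. Check important disagreements by shotgun sequencing, because qPCR also depends on primers.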